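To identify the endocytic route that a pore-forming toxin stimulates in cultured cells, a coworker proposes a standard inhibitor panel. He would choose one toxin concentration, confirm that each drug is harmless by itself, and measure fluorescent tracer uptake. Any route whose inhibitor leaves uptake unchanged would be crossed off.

The plan needs a damage measurement with toxin and inhibitor present together. A drug that is harmless alone can worsen toxin injury. In glia, chlorpromazine does so at higher pneumolysin doses and fails to inhibit uptake, despite inhibiting at a low dose.

He should compare propidium iodide-positive fractions during uptake for vehicle, drug, toxin and both. Where inhibition fails without extra damage, he should try less toxin or an unrelated inhibitor. Where the pairing adds damage, he should keep that route under consideration and remeasure uptake and damage at lower toxin concentrations.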